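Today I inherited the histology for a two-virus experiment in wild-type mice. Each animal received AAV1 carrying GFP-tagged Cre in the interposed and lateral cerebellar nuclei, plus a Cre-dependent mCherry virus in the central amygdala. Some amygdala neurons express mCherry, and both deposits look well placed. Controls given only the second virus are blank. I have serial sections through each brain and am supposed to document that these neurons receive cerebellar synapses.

What does mCherry actually tell me? It says Cre arrived, and very little is needed. The blank controls cannot say which neurons delivered it.

The superior cerebellar peduncle runs from the injected nuclei through the parabrachial nucleus, which projects heavily to the central amygdala. Virus slipping along that tract could infect parabrachial cells while the deposit still looked compact. My second virus would respond to their Cre just as a reporter mouse would.

So I'll start in the pons, following the peduncle forward and examining the entire parabrachial nucleus on the injected side, external lateral part included. Some Cre belongs there, because the cerebellum innervates it. With exposure fixed, I'll compare its nuclear GFP against the injection core and the faint transsynaptic signal in ventrolateral thalamus. Cells rivaling the core were probably infected directly.

I'll drop mice with substantial infection and see whether mCherry counts track trace infection in the rest. The route is inferred and no cutoff is validated, so the connection stays unresolved pending independent evidence, starting with retrograde tracing from the amygdala.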